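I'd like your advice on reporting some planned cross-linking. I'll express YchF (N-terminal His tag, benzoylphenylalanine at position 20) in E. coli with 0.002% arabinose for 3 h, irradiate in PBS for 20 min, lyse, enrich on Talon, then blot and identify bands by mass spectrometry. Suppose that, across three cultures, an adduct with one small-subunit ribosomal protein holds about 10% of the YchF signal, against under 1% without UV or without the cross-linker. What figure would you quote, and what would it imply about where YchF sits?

Benzoylphenylalanine, once excited by UV, inserts into C–H bonds within a few ångströms of its carbonyl group. If nothing suitable is there, it relaxes and can be excited again. An adduct therefore records very close contact at that position, accumulated over the irradiation. Since you irradiate intact cells, the contact precedes lysis and enrichment.

Could the His tag be holding YchF against the ribosome? Your controls carry it too, so they don't address that directly. But histidine is mostly uncharged at a cytoplasmic pH of about 7.5, so the tag has little attraction to RNA, especially at cellular salt concentrations. Loose sticking should also scatter weak adducts over several neighbours, whereas you have a tenth of the signal on one protein in three cultures. YchF is a known ribosome-associated ATPase as well, so I wouldn't attribute this to the tag.

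I'd quote a cross-linking yield of about 10% of recovered YchF, against under 1% in either control, giving the mean and spread of the three cultures. Define it as adduct signal divided by total YchF signal in the lane, measured within the blot's linear range. It is a yield rather than an occupancy, because only some encounters are captured and molecules can exchange during the 20 minutes.

The implication is that YchF binds the small ribosomal subunit in cells, with the surface around residue 20 right next to the protein you identified.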